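A method that marks only some members of a population makes that population seem less important, because the unmarked members are counted as something else.

In developing mouse cortex, neurons projecting to lower brain regions can be identified by injecting tracer along their route. Small injections miss the earliest-born group. Assigning every unmarked neuron to the other class can then reverse the apparent birth order.

Soon after a mouse heart attack, a fluorescent reporter for activated fibroblasts misses most cells containing the activation protein, probably because it lags behind. The dark fraction is therefore full of activated cells. In both cases, a gap in detection passes for an identity.

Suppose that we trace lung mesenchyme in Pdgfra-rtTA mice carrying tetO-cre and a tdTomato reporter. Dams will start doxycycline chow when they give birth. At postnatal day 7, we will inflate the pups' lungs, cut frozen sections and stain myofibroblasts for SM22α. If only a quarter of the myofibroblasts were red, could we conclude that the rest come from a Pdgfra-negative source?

That inference also reads identity from a missing mark, so any cells that escape marking will inflate the alternative.

| Case | Intended population | Gap | Escapers are called |
|---|---|---|---|
| Cortex | Downward-projecting neurons | Limited tracer reach | The other class |
| Heart | Activated fibroblasts | Probable reporter lag | Inactive |
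| Lung | Pdgfra-expressing cells | Probably too little drug in milk | Another lineage |

The quarter probably understates the lineage's contribution, and cannot establish a second source. Newborns eat no chow, and one laboratory reports, without figures, that feeding the dam alone labels far less efficiently than also dosing the pups.

A later harvest can help with the heart reporter, but cannot recover a missed labelling window. Weigh each pup on the day of birth and inject 100 mg/kg doxycycline intraperitoneally, then keep the dam on 625 mg/kg chow until day 7. Measure the fraction of PDGFRα-positive cells that are red before interpreting any unlabelled myofibroblast.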